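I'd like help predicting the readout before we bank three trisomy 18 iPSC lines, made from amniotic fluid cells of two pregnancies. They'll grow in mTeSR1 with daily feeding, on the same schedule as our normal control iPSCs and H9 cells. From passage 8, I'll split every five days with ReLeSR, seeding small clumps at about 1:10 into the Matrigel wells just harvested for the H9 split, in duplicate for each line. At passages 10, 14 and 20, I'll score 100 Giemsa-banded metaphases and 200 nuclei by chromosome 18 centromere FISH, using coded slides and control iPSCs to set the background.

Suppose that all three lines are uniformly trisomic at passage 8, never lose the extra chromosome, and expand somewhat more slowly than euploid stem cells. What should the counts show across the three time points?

Lines that never lose the extra chromosome should stay trisomic, provided that the cells scored descend from those lines. Here, however, they go into wells just used for H9. ReLeSR does not clear a well completely, and surviving H9 cells will regrow in mTeSR1. Every split therefore adds euploid cells with a growth advantage.

The amount need not be large. As a rough illustration, if 1% of an H9 culture remains and a tenth of a comparable trisomic culture is added, about 9% of the starting cells are H9. Repeated additions and faster growth compound this. Duplicate wells share the problem, while the control iPSCs cannot reveal it, because H9 cells in a euploid culture still give two signals. Their background corrects for missed or overlapping FISH spots, typically a few percent, but not for foreign cells.

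The counts should therefore show an apparent progressive loss of trisomy in all three lines, by both methods. A disomic minority is likely at passage 10, a much larger fraction or majority at passage 14, and mostly or entirely disomic cells at passage 20, with the pace depending on carryover. The normal metaphases will be 46,XX, which would expose the contamination in a male line but mimic trisomy rescue in a female one.

The lines should instead go into fresh Matrigel-coated wells, be handled separately from H9, and be STR-profiled before banking. Any already exposed should be restarted from earlier stock. They should then score essentially 100% trisomic at all three passages, apart from technical background.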